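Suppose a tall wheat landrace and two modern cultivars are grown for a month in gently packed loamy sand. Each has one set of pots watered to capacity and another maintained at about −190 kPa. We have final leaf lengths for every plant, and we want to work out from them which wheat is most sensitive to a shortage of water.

The usual approach ranks cultivars by D, leaf length in dry pots divided by that in wet pots, but this credits water with everything that drying does. Drying also raises resistance in such soil from about 0.3 to 1 MPa, and impeded roots restrain shoots.

As a rough model, let water shortage multiply leaf length by W and hardening multiply it by H. Then D = W × H. One ratio cannot determine two factors, and we cannot assume H = 1, because 0.75 MPa alone shortens leaves by roughly 10–20%.

We therefore need a system where W = 1. Stand sand columns in nutrient solution, with the water table 30 cm down. Apply 17 kg on a 14 cm disc, using foam for controls, to give about 0.75 versus 0.2 MPa. Each cultivar's loaded-to-control ratio approximates H, provided a penetrometer shows comparable resistances in the pots.

If D resembles H and ranks the cultivars alike, impedance could explain most of the stunting. If D is much smaller, water probably contributes. The inference is indirect and does not extend to yield.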